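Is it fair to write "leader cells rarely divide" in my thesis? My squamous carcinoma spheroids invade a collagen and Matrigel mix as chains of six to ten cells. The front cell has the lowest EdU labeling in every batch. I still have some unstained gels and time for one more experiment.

Plot G2/S by rank from the tip before writing that. Divide the count of cells with cytoplasmic cyclin B1 and no phospho-histone H3 by the S-phase count from EdU. A tipward rise suggests that cells replicate behind and advance during G2, so your leaders could actually divide most. Two-color FUCCI blurs this by combining those phases. After 15 to 120 minutes of EdU and immediate fixation, older, unlabeled G2 cells should lie farthest forward. This doesn't appear in everyone's hands, so check by filming and counting divisions per cell-hour at each position.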